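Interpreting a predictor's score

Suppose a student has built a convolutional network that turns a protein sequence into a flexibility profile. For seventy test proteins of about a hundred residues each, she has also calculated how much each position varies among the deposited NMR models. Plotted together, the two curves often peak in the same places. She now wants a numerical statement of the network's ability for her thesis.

Matching peaks may simply mark loops, which tend to vary even in ordered proteins. She should therefore challenge the network with a three-level profile, ranking sequence-predicted coil above strand above helix. In each protein, she correlates both profiles with the NMR variability, using Spearman's coefficient with averaged ties, and subtracts the simple profile's result from the network's. Evidence of further ability requires a positive median difference and a significant Wilcoxon signed-rank test. Scoring structure-based CABSflex simulations alongside shows what she can reasonably hope for, usually about 0.7 for small proteins.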